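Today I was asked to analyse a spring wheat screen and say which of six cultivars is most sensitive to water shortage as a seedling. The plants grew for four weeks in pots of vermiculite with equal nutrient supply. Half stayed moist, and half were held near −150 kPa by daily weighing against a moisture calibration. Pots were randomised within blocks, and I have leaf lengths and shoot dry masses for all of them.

The natural first move is to rank cultivars by their dry-to-moist growth ratios. That can mislead when drying hardens the medium, as in loamy sand, which can reach about 1 MPa and stunt shoots by impeding roots. These plants grew in vermiculite, which barely hardens, so the usual reading holds. I will fit block, cultivar, watering and the cultivar-by-watering interaction to the logged measurements, then report ratios with confidence intervals. If one cultivar clearly loses the largest share of its growth, I will name it the most sensitive to water shortage at this stage.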